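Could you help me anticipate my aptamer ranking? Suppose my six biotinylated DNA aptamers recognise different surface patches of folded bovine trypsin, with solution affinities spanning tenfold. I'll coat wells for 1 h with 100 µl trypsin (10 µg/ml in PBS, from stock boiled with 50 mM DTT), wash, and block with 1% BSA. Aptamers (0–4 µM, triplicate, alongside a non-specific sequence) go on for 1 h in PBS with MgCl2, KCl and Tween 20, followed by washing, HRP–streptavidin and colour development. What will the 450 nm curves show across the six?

Adsorption to plastic can hide some patches, and washing favours slowly dissociating aptamers, so this format could reshuffle a tenfold affinity range. That matters only if the binding sites reach the plate intact, however.

Bovine trypsin depends on six disulfide bonds to maintain its fold. Boiling with 50 mM DTT reduces them and unfolds the protein. Dilution into PBS for an hour will not appreciably restore it, because reduced mature trypsin refolds poorly and tends to aggregate or form scrambled disulfides. The wells will therefore carry denatured protein lacking the folded patches that all six aptamers recognise.

Some colour may still appear because trypsin is basic and can bind DNA electrostatically, especially at micromolar concentrations. The non-specific sequence should show this too.

The six curves will most likely be low and bunched near the non-specific control, flat or creeping upwards towards 4 µM without clear saturation. Any ordering will reflect stickiness rather than solution affinity. To obtain a meaningful ranking, coat with unboiled, unreduced trypsin, inhibited with AEBSF or PMSF if proteolysis is the worry and the aptamers tolerate that modification. Confirm the order in solution, for example by fluorescence anisotropy.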